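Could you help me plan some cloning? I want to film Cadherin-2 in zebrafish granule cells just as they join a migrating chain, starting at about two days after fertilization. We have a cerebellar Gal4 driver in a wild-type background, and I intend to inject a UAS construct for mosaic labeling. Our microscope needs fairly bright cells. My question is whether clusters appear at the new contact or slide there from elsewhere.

Most people would tag the whole protein, then remove its adhesive region when the cells stall. Either construct can prevent migration. The second leaves a tail that probably sequesters catenins, so your cells could look fine yet never reach a chain.

1. Make two deletions together. Cut out EC2–EC4, and put mCherry where the tail was. Everything else stays, including the prodomain, EC1, EC5 and the short charged stretch after the transmembrane segment. The product still associates with intact Cadherin-2.
2. Test your brightest cells against unlabeled neighbors for rhombic lip exit, chain formation, speed and heading. Inject siblings with the dominant negative for comparison. The modest evidence for tolerance involves heat-shock induction, so sustained Gal4 expression needs checking.
3. Confirm that a differently tagged full-length protein overlaps with the reporter and co-immunoprecipitates with it. Add a membrane label to recognize internal puncta.
4. Make a photoconvertible version, mark a patch away from the contact and watch for 45–60 minutes. Converted clusters traveling along the surface into the contact would support sliding.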